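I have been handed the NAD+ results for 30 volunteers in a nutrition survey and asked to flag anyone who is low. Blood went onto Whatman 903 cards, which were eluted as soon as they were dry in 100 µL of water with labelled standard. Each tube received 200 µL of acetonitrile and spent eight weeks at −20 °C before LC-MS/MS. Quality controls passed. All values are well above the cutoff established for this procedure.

Each of these numbers arises from the true blood concentration, multiplied by the fraction retained on the card, any uncorrected extraction recovery and whatever change occurred in the stored extract. The card and extraction losses pull a reading down. The last factor is the one that could hide a low volunteer.

That happens when spots from untreated cards are eluted and stored in water alone. Enzymes probably remain active, and measured NAD+ can roughly double even at −20 °C. I could not clear anyone on such a reading.

Here, though, 200 µL of acetonitrile went into 100 µL of eluate before freezing. That makes 200 / 300, or 67%, which prevents the rise. The cards were also extracted promptly, and the cutoff belongs to this same procedure. Any modest loss in the freezer would push a volunteer towards being flagged, so it cannot explain comfortably high values.

I will compare the concentrations with the cutoff as usual, with no adjustment or new collection, and report that none of the 30 volunteers is low.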